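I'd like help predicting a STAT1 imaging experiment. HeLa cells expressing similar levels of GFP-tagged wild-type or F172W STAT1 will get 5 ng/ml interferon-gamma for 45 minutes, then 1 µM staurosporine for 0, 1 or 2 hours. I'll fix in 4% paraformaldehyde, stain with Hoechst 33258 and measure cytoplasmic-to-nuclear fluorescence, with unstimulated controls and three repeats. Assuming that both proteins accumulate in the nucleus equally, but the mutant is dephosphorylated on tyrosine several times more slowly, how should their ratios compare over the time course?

I'll follow the tagged protein from the cytoplasm. Interferon-gamma causes JAKs to phosphorylate Tyr701, and the resulting dimers enter the nucleus. They stay there until dephosphorylation allows export. With signalling active, exported STAT1 can be phosphorylated and imported again. Staurosporine cuts off that return, so the rate at which nuclei empty should largely reflect dephosphorylation. The GFP stays attached, and little protein should be made or degraded over two hours, so the signal mostly just moves between compartments.

Could staurosporine itself create a difference, given how many kinases it inhibits? It would have to alter export or retention selectively for F172W, and by enough to rival a severalfold difference in dephosphorylation. Both proteins use the same transport machinery, and residue 172 lies at the antiparallel dimer interface involved in dephosphorylation. I see no good reason for a separate, mutant-specific drug effect of that size.

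Next comes fixation and measurement. Paraformaldehyde should retain both pools, and Hoechst defines the nucleus without appreciably overlapping GFP. However, 1 µM staurosporine can shrink HeLa cells and begin apoptosis by two hours, making cytoplasm harder to measure. This should affect both constructs similarly and is unlikely to erase the difference, particularly at one hour. I would measure background-subtracted intensities in cells with intact nuclei.

I expect both proteins to show cytoplasmic-to-nuclear ratios around or somewhat above one without stimulation, falling to similarly low values after 45 minutes of interferon. After staurosporine, the wild-type ratio should rise substantially by one hour and be near its resting value by two. F172W should remain more nuclear, with a lower ratio at both times and a slower recovery. The gap will probably be clearest at one hour and may narrow by two as the mutant catches up.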